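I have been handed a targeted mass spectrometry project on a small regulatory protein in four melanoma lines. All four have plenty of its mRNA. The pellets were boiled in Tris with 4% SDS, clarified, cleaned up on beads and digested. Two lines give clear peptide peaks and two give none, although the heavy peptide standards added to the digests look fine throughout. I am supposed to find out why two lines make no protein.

Before I accept "no protein", I need to know that it reached the digest. The heavy standards went in after extraction, so they cannot tell me that. Neither can housekeeping peptides, because even 4% SDS can recover one protein well and another poorly.

I will split washed cells from each line into two equal pellets and lyse one in our usual buffer and the other in that buffer plus 300 mM NaCl. KCl is out because it precipitates SDS. Sonication, heating, cleanup and digestion will be identical, and I will compare light-to-heavy ratios per cell across independent cultures.

The support for salt is qualitative and comes from blots of one protein, RGC-32, so my own pairs must decide. If peaks reproducibly appear or grow, I will confirm them by knockdown, switch every sample to salt and re-extract any residue to look for further losses. My question might then become why expression is low. If nothing changes, I will keep our buffer and write "undetectable under the conditions tested". Synthesis and turnover experiments can wait until then.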